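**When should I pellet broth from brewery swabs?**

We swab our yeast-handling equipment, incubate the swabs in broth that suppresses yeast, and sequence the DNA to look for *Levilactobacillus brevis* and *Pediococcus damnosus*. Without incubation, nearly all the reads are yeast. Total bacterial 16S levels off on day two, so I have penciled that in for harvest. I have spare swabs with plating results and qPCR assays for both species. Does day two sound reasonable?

**Best answer**

Plot each species' own qPCR curve in swabs known to contain it, and choose the harvest from those curves. Total 16S mostly follows the dominant bacteria. A minor species can multiply several times over without visibly moving that total, so day two could leave you with very few *Pediococcus* reads.

1. Select plate-positive and plate-negative swabs for each target, and incubate them individually under your intended conditions. Keep both targets on the list even if the broth looks imperfect for one. Pure-culture requirements do not always predict growth in a mixture.
2. Pellet 1 mL at the start and at regular intervals well beyond the total plateau. You could begin with daily samples for a week, extending the run if either species is still rising. Allow enough broth for all the withdrawals.
3. Run both specific assays and 16S. With equal DNA input, copy number describes a target's share of the DNA. Correct for dilution and extraction yield if you need copies per milliliter.
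4. Draw separate curves for each species' positive and negative swabs. If most swabs lack *Pediococcus*, an overall median will mainly describe background and can hide its growth.
5. Pick the time when both targets are jointly highest. Check that positives stand clear of negatives, which may also give signal.
6. Sequence that harvest alongside time-zero controls. Calculate coverage as bases assigned to a species divided by its genome size. At only a few fold, a missing hop-resistance gene tells you little.
7. Set a read cutoff for each species, and validate it on separate swabs.

Day two may turn out to be fine, but only your own curves can establish that, and a target may fail to grow in this broth at all. Incubation also changes the proportions, so the reads cannot tell you how abundant each species was on the equipment.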